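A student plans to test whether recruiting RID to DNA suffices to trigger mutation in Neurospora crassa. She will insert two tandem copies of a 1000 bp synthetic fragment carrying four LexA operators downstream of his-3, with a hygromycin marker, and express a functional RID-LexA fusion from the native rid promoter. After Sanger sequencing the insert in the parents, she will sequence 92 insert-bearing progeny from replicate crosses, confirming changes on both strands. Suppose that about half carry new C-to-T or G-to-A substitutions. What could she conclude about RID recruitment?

Imagine that she reports that tethered RID triggers mutation and turns out to be wrong, even though the parents were clean and every change appeared on both strands. Those checks establish that the mutations are real and new. They cannot show what attracted the mutating machinery during the cross, so we need to go back to the construct.

It contains two tandem copies of a 1000 bp sequence, which is already an excellent substrate for repeat-induced point mutation (RIP). Before meiosis, Neurospora detects duplications longer than roughly 400 bp, regardless of their origin, and closely linked copies are particularly vulnerable. The result is C-to-T changes, read as G-to-A when they occur on the other strand. A functional RID-LexA fusion would support this ordinary process without ever binding an operator. To explain her result, the duplication would need to cause mutation in about half the progeny, which is well within expectation for such a repeat. A preference for CpA sites would not help, because either route could produce it.

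The foreign operators might also provoke mutation themselves, but a few short sites fall far below the usual length needed for RIP. Any contribution should be small beside that of the kilobase duplication carrying them.

She could conclude that the insert undergoes RIP-like mutation, but not that RID recruitment is sufficient or even contributes. She would probably see substantial mutation without any tethering. To test sufficiency, she should use a single-copy operator-bearing fragment, checking that the integration creates no other duplication, and compare RID-LexA with untethered RID, LexA alone and a target with mutated operators. Mutation that requires both the fusion and intact operators would support her claim. The tandem construct is useful as a positive control for RIP.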